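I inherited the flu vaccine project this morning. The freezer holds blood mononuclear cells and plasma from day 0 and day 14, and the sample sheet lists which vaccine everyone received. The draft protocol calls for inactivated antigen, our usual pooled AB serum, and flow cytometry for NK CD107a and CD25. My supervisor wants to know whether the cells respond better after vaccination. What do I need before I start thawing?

That serum worries me. Its influenza antibodies will lift both markers at day 0, leaving little change to see. Nor will CD25 report T cell help, since it follows IgG and type I interferon with no detectable IL-2 dependence.

I'll run half the lot through protein G and compare background-subtracted IFN-γ between visits in both halves. I also need cytomegalovirus serology, because carriers show little boost and need separate analysis.

Antibody effects get their own CD107a plate, with each person's two plasmas on their day 0 cells, grouped by vaccine. Intramuscular shots may increase degranulation, but findings elsewhere are mixed, so I must test that here.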